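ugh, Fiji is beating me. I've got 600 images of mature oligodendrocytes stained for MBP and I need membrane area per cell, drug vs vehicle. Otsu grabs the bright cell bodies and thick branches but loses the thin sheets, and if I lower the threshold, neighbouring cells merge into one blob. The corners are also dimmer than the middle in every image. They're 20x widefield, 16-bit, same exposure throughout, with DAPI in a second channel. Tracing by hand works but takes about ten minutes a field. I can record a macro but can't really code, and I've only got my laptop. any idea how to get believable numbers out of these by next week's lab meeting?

Correct the shading, threshold low enough to keep the sheets, then use the nuclei to split touching cells. I'd do this in CellProfiler, which is free, needs no coding and should handle 600 images overnight on a laptop.

1. Fix the dim corners. Run CorrectIlluminationCalculate across all MBP images with heavy smoothing, then divide by the result using CorrectIlluminationApply. Avoid small rolling ball subtractions, which erase sheets.
2. Find the DAPI nuclei with IdentifyPrimaryObjects, measuring a few in Fiji to set the diameter range.
3. Keep only nuclei of MBP-positive cells, using MeasureObjectIntensity and FilterObjects. Otherwise, negative cells will steal their neighbours' membrane.
4. Grow outwards from those nuclei with IdentifySecondaryObjects, choosing Propagation on the corrected MBP image. Start with a manual threshold about three standard deviations above the mean cell-free background, and use it for both groups. CellProfiler scales intensities from 0 to 1, so read the background there.
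5. Discard cells touching the border, then add MeasureObjectSizeShape and ExportToSpreadsheet. Save outlines with OverlayOutlines and SaveImages so you can spot failures.

Tune this on about ten images, including your faintest and most crowded, then lock the settings. Trace three other fields per group blind to treatment, which takes an hour, and plot manual against automated areas. Check that any error is similar in both groups, since a drug that makes sheets dimmer could appear to shrink them.

If the cells overlap too much to split, report total MBP area divided by the number of MBP-positive cells per field. Merging then stops mattering, although heavy overlap will underestimate area. You can also record this in Fiji, using BaSiC for shading correction, and run it through Process, Batch, Macro.

For lab meeting, show a few overlays, the validation plot and drug versus vehicle with one point per independent culture. Include cell density too, because crowding affects spreading.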